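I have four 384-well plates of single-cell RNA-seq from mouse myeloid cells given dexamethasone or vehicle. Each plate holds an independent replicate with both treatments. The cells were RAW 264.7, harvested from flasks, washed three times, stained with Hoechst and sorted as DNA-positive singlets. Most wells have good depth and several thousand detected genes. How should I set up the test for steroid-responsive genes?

Each library is made from everything in the sorted drop. When the sample is fresh blood, that drop often holds an unnoticed red cell beside the nucleated one, even after lysis, so globin needs scoring and modelling. RAW 264.7 is a cultured line, and your flasks contained no red cells to carry over. Go ahead with the standard analysis. Remove shallow or damaged wells, pool counts for each treatment within each replicate, and fit expression against replicate and treatment in edgeR or DESeq2, controlling the false discovery rate.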